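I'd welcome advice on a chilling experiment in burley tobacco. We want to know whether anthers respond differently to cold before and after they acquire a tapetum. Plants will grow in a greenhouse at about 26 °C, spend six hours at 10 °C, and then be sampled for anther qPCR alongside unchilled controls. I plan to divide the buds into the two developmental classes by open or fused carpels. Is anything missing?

Confirm that fusion really separates those classes. Xanthi at 23 °C with 9-hour days makes its inner tapetum while the carpels are unfused. That remains unsettled for greenhouse burley, but it would put anthers with a tapetum into both groups and blur your comparison.

Before chilling anything, section around ten buds from several plants. Cover pistil lengths of about 0.5–1.5 mm, with several tips on the verge of closing. Note fusion, inner tapetum and outer tapetum independently for each bud.

Why would the organs disagree? Most likely the carpels simply close slowly, since in that Xanthi material they stay open while the anthers pass from stage −7 to −5. Cultivar, lighting or counting the inner layer alone as tapetum might account for it instead. You can choose your procedure without resolving that.

If you find tapetum only in fused buds, sort as you intended. If any unfused bud has the inner layer, fix one anther from each experimental bud, freeze the rest separately, and assign the classes from sections before extracting RNA.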